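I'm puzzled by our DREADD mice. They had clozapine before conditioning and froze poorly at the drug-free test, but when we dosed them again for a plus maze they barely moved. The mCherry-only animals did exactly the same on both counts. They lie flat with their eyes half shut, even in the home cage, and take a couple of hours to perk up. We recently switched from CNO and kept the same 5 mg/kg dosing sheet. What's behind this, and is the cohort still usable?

They're sedated by too much clozapine. Although 5 mg/kg is usual for CNO, clozapine activates DREADDs at about 0.01 to 0.1 mg/kg, so you gave at least 50 times too much. The mCherry mice confirm an off-target effect, and sedation during training probably explains the poor freezing.

Neither dataset can test your hypothesis, but the mice are probably reusable.

1. Correct the sheet, tell your vet, and keep sedated mice warm with food and water within reach.
2. Allow a week's washout.
3. Pilot 0.05 to 0.1 mg/kg against vehicle in an open field, checking that controls move normally, or return to CNO.
4. Recondition with a new context and tone if your protocol permits, checking baseline freezing first.

Treat that result as exploratory and confirm it in naive mice. Replace the plus maze with a light-dark box, since prior exposure changes maze behavior.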